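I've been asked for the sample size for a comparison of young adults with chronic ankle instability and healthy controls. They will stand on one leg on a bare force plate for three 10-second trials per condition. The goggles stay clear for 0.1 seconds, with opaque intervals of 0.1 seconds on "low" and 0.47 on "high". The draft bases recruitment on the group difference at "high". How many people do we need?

Before calculating anything, I should ask why "high" is expected to separate the groups best. That label describes one adjustment with two consequences. When an adjustment strengthens one disturbance and weakens another, the top of the range needn't have the largest effect.

Here occlusion climbs from 50% to 82.5%, but flicker drops from 5 Hz to 1.75 Hz. Fast flicker may be unsettling in itself, or people may abandon vision once it is plainly useless. Neither idea has been tested. Either way, we could recruit for the setting where the groups look most alike, and wrongly decide that they respond identically.

These levels aren't an ordered dose. I expect healthy velocity to rise by roughly half at both, while the ankle group may do worse on "low". That reversal rests on thin evidence and could reflect practice.

I'll make the 5 Hz comparison primary and prespecify percent change in total velocity from the eyes-open baseline. An optimistic standardized difference of 0.7 needs about 34 per group for 80% power at a two-sided 5% level. I'll request 64 per group, enough for 0.5. We'll counterbalance the settings, treat them as categories, and test the group-by-setting interaction two-sided before any pooling.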